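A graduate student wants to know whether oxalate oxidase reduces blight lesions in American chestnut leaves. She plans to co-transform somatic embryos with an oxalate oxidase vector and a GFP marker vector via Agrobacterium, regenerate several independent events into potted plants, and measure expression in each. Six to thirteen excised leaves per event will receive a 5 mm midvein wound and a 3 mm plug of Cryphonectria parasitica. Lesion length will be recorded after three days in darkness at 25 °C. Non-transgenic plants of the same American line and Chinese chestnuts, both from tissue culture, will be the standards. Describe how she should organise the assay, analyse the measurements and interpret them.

Lesion length reflects how far the fungus kills tissue along the midvein, a process helped by the oxalic acid that the enzyme destroys. It also responds to leaf age, wound depth, inoculum vigour and drying. These could shift a comparison appreciably if they differed between lines, but matched leaves and uniform handling keep them small.

Could transformation, GFP or the vector backbone shorten lesions instead? To mislead her, they would have to produce substantial resistance across independent events, and in step with oxalate oxidase expression. GFP and the backbone have no evident route to that, while insertion effects and culture-induced variation should be peculiar to individual events. Her standards have also been through tissue culture. If the enzyme did nothing, she would expect events to cluster around the American parent, perhaps with an outlier unrelated to expression. Weakly expressing events thus provide a useful control, and a GFP-only line would be welcome but is not essential.

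She can proceed as planned, taking similarly aged leaves from several plants per event, all grown together. She should cut uniform wounds, apply plugs from the growing colony margin, and distribute events and both standards across sealed, humid trays in every run. A few sterile-agar inoculations will show the browning caused by wounding alone. American leaves should develop clearly longer lesions than Chinese leaves for a run to be informative.

She should analyse length, log-transformed if necessary, with event as a fixed effect and plant and run as random effects, comparing each event with the parent by Dunnett's method. She can then plot event means against expression, allowing for a threshold. Shorter lesions in several well-expressing events, with weak expressers resembling the parent, would be good evidence that oxalate oxidase reduces leaf lesions. The Chinese standard shows how substantial that protection is, although resistance to cankers will need stem inoculations.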